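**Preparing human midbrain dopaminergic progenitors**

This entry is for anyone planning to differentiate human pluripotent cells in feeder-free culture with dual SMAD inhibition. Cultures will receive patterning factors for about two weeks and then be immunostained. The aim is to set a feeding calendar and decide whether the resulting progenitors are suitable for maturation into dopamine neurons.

1. For a new protocol, add 2 µM purmorphamine and 100 ng/mL SHH (C25II) on day 1. Starting a day earlier can cost LMX1A in a related schedule.
2. Leave purmorphamine in until patterning is over, however many cells have FOXA2. In at least one line, this brings EN1 to about half the cells by day 13, well above earlier withdrawal. FOXA2, LMX1A and OTX2 percentages are high regardless and cannot reveal the difference.
3. Stain for all four markers, and count EN1/LMX1A double-positive cells among all nuclei. An established protocol that scores highly needs no change.
4. If an established protocol lacks only EN1, split a culture between its usual withdrawal and continuous 2 µM purmorphamine, and count on day 16. Vary nothing else, because you are testing whether your own line benefits.
5. If extension loses or ties, retain your withdrawal and harvest on day 16, tuning the CHIR99021 boost if EN1 stays low. If it wins without reducing FOXA2 or OTX2, confirm it twice more and make it your standard.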